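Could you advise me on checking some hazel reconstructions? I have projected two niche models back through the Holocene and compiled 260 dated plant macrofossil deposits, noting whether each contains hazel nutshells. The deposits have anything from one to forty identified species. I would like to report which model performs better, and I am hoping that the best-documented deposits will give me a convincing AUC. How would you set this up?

Species-rich deposits can be concentrated where a model predicts suitable conditions, even when they lack the target plant. Keeping only those sacrifices easy true negatives, so AUC, specificity and the true skill statistic may drop although sensitivity and precision improve. The evidence is slim and may not carry over to plants, so check whether your rich hazel-free deposits are predicted suitable more often than the poor ones. If so, specificity will fall. Freeze both thresholds from modern data, then score at minimum counts of one, two and so on to about ten, unless presences or absences run short. Make your claim about whether one model stays ahead throughout.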